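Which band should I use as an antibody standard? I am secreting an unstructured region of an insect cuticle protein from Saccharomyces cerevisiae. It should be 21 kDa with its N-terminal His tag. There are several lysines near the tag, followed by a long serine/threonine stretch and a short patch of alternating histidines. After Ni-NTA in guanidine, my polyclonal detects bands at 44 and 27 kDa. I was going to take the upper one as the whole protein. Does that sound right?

Those lysines sit between your tag and both the likely glycosylated stretch and the histidine patch. Yapsins can cut after a single basic residue, leaving a tagless fragment whose O-mannose chains make it run well above 21 kDa. It could still copurify in guanidine, probably through the patch. That binding explanation is an inference, which you could test by mutating the histidines.

Send both bands for Edman sequencing, and warn the facility that starts may be mixed. Multiply the residues from each start to the construct's end by about 110 Da to get the most polypeptide that species could contain.

Meanwhile, run anti-His beside your polyclonal. If the upper band lacks the tag, look for a small released piece on a stained gel, since it may escape blotting. A C-terminally tagged version will let you check the other end.

Periodic acid–Schiff staining and broad-specificity α-mannosidase, with an enzyme-only control, can reveal glycans, but the digested band will not give you a reliable length. Use either band as a full-length standard only after confirming both termini.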